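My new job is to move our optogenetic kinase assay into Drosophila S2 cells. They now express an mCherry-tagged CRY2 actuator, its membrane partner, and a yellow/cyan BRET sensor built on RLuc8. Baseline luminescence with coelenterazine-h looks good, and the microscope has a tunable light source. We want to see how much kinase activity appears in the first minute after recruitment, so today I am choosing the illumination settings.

RLuc8 supplied with coelenterazine-h can dim for up to about two minutes after exposure to light near 440 nm. Cyan falls proportionally more than yellow, so the ratio rises even without signaling. If I tuned to CRY2's peak around 450 nm, my whole first minute could be misleading.

I will therefore use one 100 ms flash at 490 nm, in a band that excludes the region around 440 nm. After focusing by mCherry, I will begin near 55 µW/cm² and settle on the weakest flash that consistently moves the tag to the membrane.

Experience with these settings comes from HeLa cells, so I need to check them in fly cells. I will flash S2 cells that have sensor and substrate but lack CRY2, and require a level ratio. Cells left in darkness would tell me nothing about this effect. I will also view each channel, remembering that true BRET increases lower cyan too. If the control ratio jumps, I will check the filter and reduce the dose before collecting data.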